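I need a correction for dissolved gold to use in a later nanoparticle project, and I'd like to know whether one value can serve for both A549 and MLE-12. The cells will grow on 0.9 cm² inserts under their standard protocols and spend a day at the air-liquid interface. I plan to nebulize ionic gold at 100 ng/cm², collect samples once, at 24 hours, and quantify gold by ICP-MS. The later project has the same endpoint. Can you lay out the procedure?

Matching the dose per cm² is sufficient here. These lines carry different depths of surface liquid, about 70 µm for MLE-12 and below 10 µm for A549. That becomes a concern when interpreting early passage, such as the two-hour lag of 18 nm gold in MLE-12, or particle doses above 100 ng/cm². You are measuring ionic gold at 100 ng/cm² after 24 hours, and under those conditions the two lines give comparable results. You can use the ordinary procedure.

1. Confirm barrier integrity in both lines with your routine test, and exclude leaky inserts. Prepare replicates from independent cultures, with unexposed inserts as blanks.

2. Nebulize the gold solution into empty wells and measure what deposits. Adjust the loading to deliver 100 ng/cm², which is 90 ng per insert.

3. Expose both lines with the same settings, including empty wells in each run. Incubate for 24 hours.

4. Collect the basal medium. Rinse the upper surface twice with 300 µL of PBS, combining the rinses, and then harvest the cells as a third sample.

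5. Digest the samples and measure gold against matrix-matched standards. Subtract the blanks and convert concentrations to masses.

6. Add the three masses for each insert. Look for a total of roughly 75–80% of the dose deposited in empty wells, and check collection and digestion if it falls well short.

7. Divide basal gold by deposited gold to obtain the fraction passed. Use the same denominator convention for both lines and for the later project, and calculate each line's mean and confidence interval.

There is no need to add depth measurements or topped-up cultures for this endpoint. Run the experiment as planned and, provided the two estimates agree within the precision you need, use their pooled value for 24-hour passage of dissolved gold at this dose.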